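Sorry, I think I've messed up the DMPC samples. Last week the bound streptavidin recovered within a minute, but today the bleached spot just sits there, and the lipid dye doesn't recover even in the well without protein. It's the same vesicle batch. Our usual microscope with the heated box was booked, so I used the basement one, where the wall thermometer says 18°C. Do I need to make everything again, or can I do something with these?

You almost certainly don't need to remake them. DMPC melts at about 24°C, so at 18°C it is a gel, and both the lipids and anything attached to them barely move. The lack of recovery in your protein-free well fits that exactly, and the change is reversible.

Warm the samples to 35 to 37°C for 20 to 30 minutes, covered so they can't dry out, then measure at that temperature, since the transition is broader on a support and bound protein may raise it. They need to stay warm on the microscope, so borrow a stage heater or wait for the heated box. An unheated oil objective can chill the very spot you're imaging, so warm that too or use an air objective.

Bleach the protein-free well first, then check the streptavidin. If both recover like last week, carry on. Cooling shrinks the bilayer and can open small holes, so look for dark patches or a larger immobile fraction where protein has reached the glass. Replace only wells that stay patchy or immobile once properly warm, using the same vesicles on freshly cleaned glass, with everything above 30°C.

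If you'll be in the basement often and don't specifically need DMPC, DOPC or POPC will stay fluid down there.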